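A microscopist would naturally assume that a fitted coat length means there is a coat. But I read that when arteries are probed mechanically, a model presupposing their sugary surface layer assigns a short one even to bare patches. Lost coverage then passes for thinning.

My other reading concerns dyes that report cell voltage. Assume too much sodium and chloride permeability during calibration, and the calculated voltage steps shrink, making the dye seem more responsive than it is. Each time, an untested premise ends up disguised as a measurement.

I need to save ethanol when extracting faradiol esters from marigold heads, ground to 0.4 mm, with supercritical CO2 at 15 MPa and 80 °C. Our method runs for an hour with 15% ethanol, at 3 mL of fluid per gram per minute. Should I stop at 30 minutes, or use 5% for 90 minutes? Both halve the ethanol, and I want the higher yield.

The long run appeals only because I picture both fluids heading for one total. That is my presupposed coat. If I impose it, a smaller extractable amount will be disguised as a slower rate, and I'll overestimate what waiting buys.

For marigold under these conditions, 5% ethanol can give a third or less of the stronger yield, with both curves nearly flat by 30 minutes. I therefore favour the short run at 15%. Still, other labs sometimes see weaker conditions nearly catch up, and I can't vouch for times beyond an hour. I'll collect fractions for two hours under each condition, calibrate the detector for dilute samples, and fit separate plateaus. Unless the 5% curve closes the gap, I'll keep 15% and stop where it flattens.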